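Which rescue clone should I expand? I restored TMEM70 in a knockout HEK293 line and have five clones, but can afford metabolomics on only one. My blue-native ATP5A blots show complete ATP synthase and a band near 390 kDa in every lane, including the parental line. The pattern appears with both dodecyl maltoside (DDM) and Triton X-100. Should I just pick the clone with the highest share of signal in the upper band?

Free F1 on a blue-native blot can come from Coomassie G-250 splitting intact ATP synthase, so your ranking may partly reflect damage during analysis. Both detergent runs contained the dye, and their agreement cannot exclude this. The effect is documented only qualitatively and may differ between clones, so you cannot subtract the parental background.

Rank them by high-resolution clear-native PAGE. Make fresh extracts at one DDM-to-protein ratio, add glycerol and Ponceau S, and load 5–10 µg on a 3–12% gel. Omit Coomassie everywhere. The cathode buffer is 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, and the anode buffer is 50 mM bis-tris-HCl, both near pH 7.0. Run cold, retain the front, and blot for ATP5A.

Divide the holoenzyme signal, near 610 kDa, by all ATP5A signal in that lane. Check that parental cells show little free F1, then expand a clone that consistently approaches their value. The measure is semi-quantitative, so treat close scores as ties.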